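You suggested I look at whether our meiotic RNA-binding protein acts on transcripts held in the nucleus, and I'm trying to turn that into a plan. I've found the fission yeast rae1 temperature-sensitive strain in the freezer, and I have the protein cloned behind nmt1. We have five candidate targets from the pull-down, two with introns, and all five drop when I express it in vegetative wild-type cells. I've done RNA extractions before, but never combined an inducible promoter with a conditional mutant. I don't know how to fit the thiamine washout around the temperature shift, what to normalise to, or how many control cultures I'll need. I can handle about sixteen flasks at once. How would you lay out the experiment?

Induce first at 25°C, then split each culture for a short shift, because nmt1 takes most of a day to come on whereas rae1 blocks export within about 30 minutes. You need wild type and rae1, each with your plasmid or empty vector, at two temperatures. That makes eight flasks, so run two independent transformants at once, then repeat on another day.

1. Pilot the induction in both strains at 25°C, sampling every two hours from about 14 to 24 hours after washout. Pick the earliest time with detectable protein and partly reduced targets, leaving room for a further drop.
2. Grow precultures in selective EMM with 15 µM thiamine. Wash three times and resuspend without thiamine, diluting to reach OD600 0.3 to 0.5 at your chosen time. Avoid yeast extract, which contains thiamine.
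3. Take a starting sample, then split between 25°C and prewarmed flasks in a 36°C shaking water bath.
4. Collect at 30 and 60 minutes, since longer blocks bring indirect effects. Freeze pellets for RNA and a western to check for comparable induction, and fix some cells for oligo(dT) FISH to confirm retention.
5. Treat the RNA with DNase, include no-RT controls and use random hexamers, since export blocks alter poly(A) tails. Normalise to the Pol III transcript srp7, checked against 18S rRNA, because act1 mRNA is retained too. For the two intron-containing targets, measure spliced and unspliced forms separately.

For each target, calculate the ratio of expressing cells to empty vector within each strain and temperature. If repression strengthens at 36°C specifically in rae1, that supports action on nuclear transcripts, while weakening suggests it needs export, provided the control still has ample target. An unchanged ratio is ambiguous, since it may reflect repression before the shift.

The nuclear exosome can degrade retained mRNA and mask repression in budding yeast, but this varies and may not hold in pombe, so shift empty-vector rae1 cells during your pilot. If they already lose the targets at 36°C, try a 15 to 20 minute shift, though more old cytoplasmic mRNA will remain. Failing that, try rae1 rrp6Δ alongside both single mutants. Check that the deletion restores the targets and that your protein still lowers them, since it may itself need Rrp6. Follow up your best target with smFISH to see whether the nuclear pool itself falls.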